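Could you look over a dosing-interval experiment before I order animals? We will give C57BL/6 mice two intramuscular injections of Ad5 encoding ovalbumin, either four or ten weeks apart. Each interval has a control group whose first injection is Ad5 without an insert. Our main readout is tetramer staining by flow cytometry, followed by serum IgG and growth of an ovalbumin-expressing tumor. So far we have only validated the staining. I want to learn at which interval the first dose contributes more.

The natural analysis is to compare each twice-vaccinated group with its insert-free control and pick the wider gap. However, one encounter with Ad5 can be enough to blunt a mouse's CD8 response to an antigen that Ad5 delivers later. Antibodies usually suffer too, and either response can vanish. Both gaps are therefore likely to be inflated, and the wider one might simply mark the more suppressed control.

1. Add a buffer-first group at each interval, which is the change that matters most. Each interval then needs vaccine/vaccine (A), buffer/vaccine (B), empty/vaccine (C) and buffer/buffer (D). D supplies baseline tumor growth.
2. Keep particle dose and route constant. Stagger the first injections so that all mice share their second injection, sampling and challenge dates.
3. Measure anti-Ad5 antibodies before the second injection to confirm exposure in A and C. Ovalbumin has a known CD8 epitope in this strain, so just verify that your construct retains it.
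4. Using mean log responses within each interval, calculate A − B as the first dose's total contribution. This splits into the vector effect, C − B, plus the antigen-specific effect, A − C.
5. Answer your question by subtracting A − B at four weeks from A − B at ten weeks, with a confidence interval.
6. Estimate C − B separately for tetramer counts, IgG and tumor burden, with confidence intervals and two-sided tests. Antibodies sometimes increase after vector exposure, as with fiber-displayed epitopes or the unexplained case of Friend virus antigens. If A and C look alike and both beat B, the vector may account for much of the gain.
7. Inspect detection limits. An absence of measurable tumors in both A and C does not establish equal protection.

Findings vary among laboratories, so treat suppression as an expectation and check it against your own C − B at both intervals.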